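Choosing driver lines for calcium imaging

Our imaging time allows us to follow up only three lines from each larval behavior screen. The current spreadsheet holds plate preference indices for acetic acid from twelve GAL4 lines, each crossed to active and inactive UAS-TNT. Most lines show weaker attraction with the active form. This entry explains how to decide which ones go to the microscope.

1. Cross both TNT stocks to the background strain before shortlisting anything. The active stock may lower attraction without GAL4, even when backcrossed, making irrelevant lines look like hits against inactive TNT. Evidence for this is limited to one odorant and assay, so measure it here.

2. Test both driverless crosses and the drivers with inactive TNT across a dilution series. Adopt the lowest concentration giving robust, similar attraction in all of them. A maximal wild-type response does not guarantee this.

3. Retest candidates at that concentration beside all three controls, using roughly 20 plates of 50 larvae per genotype. Concurrent testing keeps day effects out of the comparison.

4. Fit a two-way ANOVA for each line, with driver presence and TNT form as factors. Advance it only if post-hoc tests place silenced larvae below both the driver with inactive TNT and driverless active TNT. Otherwise, you may image cells unrelated to the deficit.

5. Rank qualifying lines by their active-minus-inactive difference after subtracting the driverless difference, with confidence intervals. This discounts the stock's own contribution.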